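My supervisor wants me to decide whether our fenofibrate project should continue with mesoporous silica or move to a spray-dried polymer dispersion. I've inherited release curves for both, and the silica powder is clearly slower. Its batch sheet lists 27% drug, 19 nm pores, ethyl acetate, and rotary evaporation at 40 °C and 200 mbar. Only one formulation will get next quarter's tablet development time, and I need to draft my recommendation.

I should remake the silica batch at atmospheric boiling before choosing. Cool evaporation may have handicapped it, probably by letting fenofibrate crystallize before entering the pores, so these curves could make me reject a good carrier.

Keeping the solvent and loading, I'll evaporate at 77 °C with the system vented, since vacuum would cool the liquid. After visible liquid disappears, I'll dry for 30 minutes below 10 mbar and check residual solvent. Then I'll rank the formulations on two-hour non-sink release and on crystallinity before and after storage.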